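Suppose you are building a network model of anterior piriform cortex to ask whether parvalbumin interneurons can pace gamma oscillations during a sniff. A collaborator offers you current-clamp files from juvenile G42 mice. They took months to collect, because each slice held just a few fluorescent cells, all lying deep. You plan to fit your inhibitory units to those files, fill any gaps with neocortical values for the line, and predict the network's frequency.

Before fitting anything, ask why those cells were so hard to find. When a reporter thins out in a new region, it may be marking another kind of neuron. In piriform cortex, G42 cells are slow and adapting: think 450 megohms, millisecond spikes and about 70 hertz at most. Local PV-Cre cells are nearer 75 megohms, 0.4 milliseconds and 190 hertz.

Now follow that into your model. The time constant would be about 20 milliseconds where you needed five. Your units would fire with far too little current, integrate too long and slow down during sustained input. Filling gaps from neocortex would splice two cell types together, and your predicted frequency would say little about parvalbumin cells.

So fit those units to piriform PV-Cre recordings. The numbers I gave you are provisional and apply to young mice, so check the donated files yourself. Extract the same passive and firing properties from both groups, convert each to z-scores, and cluster with Ward's method. If the G42 cells separate, model them as their own population or leave them out.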